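A stray band near 60 kDa on a gel of purified yeast complex I can be NDH2, another enzyme that consumes NADH. Its amount varies between preparations, and enzyme-free blanks miss it, so dead mutants look active. Any consumption assay risks crediting its target with losses that the blank omits.

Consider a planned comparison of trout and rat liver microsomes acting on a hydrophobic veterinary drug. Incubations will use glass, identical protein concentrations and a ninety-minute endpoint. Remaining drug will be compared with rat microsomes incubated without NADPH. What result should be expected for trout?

The drug corresponds to NADH, and non-metabolic loss to the unnoticed consumer, although no second enzyme is implied. If trout material has the greater background, its metabolism will be exaggerated. If it has the smaller, metabolism will be hidden. Only measurement can tell which applies.

Tamoxifen backgrounds can differ by tens of percentage points between microsome preparations despite glass and matched protein, and the reason is unknown. A gap like that could supply all the apparent trout turnover, so the rat control cannot justify even a tentative figure. Incubate each species' microsomes with and without NADPH, measure parent initially and at ninety minutes, and express the within-species difference as a percentage of starting drug. Where scatter swallows that difference, report it as unresolved and measure products instead.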